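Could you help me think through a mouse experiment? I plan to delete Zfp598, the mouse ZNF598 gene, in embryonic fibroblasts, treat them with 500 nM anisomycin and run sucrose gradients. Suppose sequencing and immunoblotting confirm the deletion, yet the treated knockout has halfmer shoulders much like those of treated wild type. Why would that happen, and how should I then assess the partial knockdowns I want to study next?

Those shoulders would not mean your deletion failed. In anisomycin-treated human cells, halfmers can persist without ZNF598. They may carry stalled initiation complexes, but that is unsettled, and a trace cannot reveal whether an extra 40S came from initiation or splitting. What ZNF598 loss can suppress in human cells is the shift from polysomes into both 60S and 80S. Mouse fibroblasts might behave differently, so establish your readout first.

1. Pilot the treatment time, then run wild type and knockout in triplicate, with and without anisomycin.
2. Measure polysome, 60S and 80S areas, and list halfmers separately.
3. Subtract each line's untreated value from its treated value.
4. Look for a smaller polysome fall and smaller 60S and 80S rises in the knockout, without expecting them to reach zero.

Keep the changes that clearly distinguish the two lines, dropping 80S if it does not. If none does, adjust dose and timing or switch to a poly(A) stalling reporter. Otherwise, judge each knockdown by how far those changes move toward the knockout's.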